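Why might a real effect barely register? In sequence-learning tasks, people slow down when the practiced pattern changes, then quickly start adjusting. An average over the entire block mixes those first slow responses with later ones, and probably makes the disruption look mild.

When gene editing is tested on a plasmid in zebrafish, whole-embryo DNA can make good guides seem poor. Edited nuclear copies are probably lost among intact cytoplasmic ones. Either way, unresponsive material dominates the measurement.

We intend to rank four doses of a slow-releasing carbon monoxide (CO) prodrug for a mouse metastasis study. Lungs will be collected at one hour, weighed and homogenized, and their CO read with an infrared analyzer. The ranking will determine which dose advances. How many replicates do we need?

The lung's native CO takes the place of the later trials and intact plasmid. It probably explains why chromatography can miss effective doses. An infrared analyzer also counts CO from both sources, so suspect a ranking driven by noise. Extra replicates would improve precision without showing that CO predicts benefit, so spend them on biological response.

1. Drop increased tissue CO as a condition for advancing.
2. Check tolerability in healthy mice.
3. Start with six tumor-bearing mice per dose, and six per matched CO-depleted control.
4. Image weekly for two to four weeks, noting whether any CO readings follow response.
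5. Advance the lowest tolerated dose that slows tumor growth usefully, with a 95% interval excluding no effect.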